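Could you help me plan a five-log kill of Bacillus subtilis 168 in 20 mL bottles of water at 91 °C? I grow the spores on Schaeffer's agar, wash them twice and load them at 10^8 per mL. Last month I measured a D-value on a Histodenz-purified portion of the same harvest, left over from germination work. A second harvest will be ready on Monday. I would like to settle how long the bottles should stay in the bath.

Your twice-washed spores must supply the kill time. They are likely to outlast the Histodenz fraction, especially as they grew on agar, so last month's value risks undertreating the bottles. Equal germination, core water or calcium dipicolinate would not change this advice.

1. Divide each harvest into twice-washed and purified portions, recording every cleanup step. Match their counts, cold storage and any preheating.
2. Inspect them for debris and clumps. Pellet samples at an OD600 of 50 and estimate supernatant protein at 280 nm. This documents purity but cannot predict kill times.
3. Follow survival in water at 91 °C until counts have fallen by more than five logs. Existing evidence has little replication, so these paired curves are your guide to the size of the gap.
4. Read where log10(N/N0) reaches −5. Use 5D, with D = −1/slope, only for a line that is straight throughout.
5. Take the slowest relevant curve, then add bottle warm-up time and a margin for harvest variation.
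6. Confirm the kill with twice-washed spores in the slowest-heating bottle, and remeasure if you alter the washes.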